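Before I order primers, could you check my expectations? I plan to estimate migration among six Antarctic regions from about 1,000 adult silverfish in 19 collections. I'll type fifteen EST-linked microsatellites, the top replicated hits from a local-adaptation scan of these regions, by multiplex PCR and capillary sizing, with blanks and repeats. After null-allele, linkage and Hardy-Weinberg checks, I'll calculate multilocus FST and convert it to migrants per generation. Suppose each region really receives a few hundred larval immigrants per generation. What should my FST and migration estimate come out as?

Your FST will probably come out much too high, and your migration estimate much too low, quite possibly by tenfold or more.

Let me start with what neutral markers would give. Under the island model, FST is about 1/(4Nm + 1), so 300 immigrants per generation implies roughly 0.0008. With 1,000 fish, that would be close to the limit of what you could distinguish from zero.

Would being in expressed genes spoil that? Usually it wouldn't, since most EST-linked microsatellites behave nearly neutrally. But yours are the top hits from a local-adaptation scan of these same regions, so they were picked for being unusually differentiated. Because the hits replicated, I wouldn't expect them to fall back to background in new samples. Averaging won't help either, as all fifteen lean the same way.

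Could a few hundred immigrants swamp the selection? That depends on the fraction of the population they represent. In a fish this abundant, it is tiny, so even modest selection against immigrant alleles can maintain large frequency differences. Larvae can arrive in numbers while locally unfavourable alleles stay rare.

I can't predict the exact FST without knowing the strength of selection and linkage. As a rough illustration, values of 0.02 to 0.05 would convert to about twelve to five migrants per generation, and you would infer restricted exchange where there are really hundreds. Your quality checks could all pass, because a locus can differ strongly among regions while sitting in Hardy-Weinberg proportions within each.

I'd change the primer order to loci chosen without regard to their scan ranking, or use a few thousand putatively neutral SNPs. Expect an FST near zero, which may support only a lower bound on migration, since the conversion is unstable there and assumes equilibrium. Keep these fifteen as a separate panel for studying adaptation.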